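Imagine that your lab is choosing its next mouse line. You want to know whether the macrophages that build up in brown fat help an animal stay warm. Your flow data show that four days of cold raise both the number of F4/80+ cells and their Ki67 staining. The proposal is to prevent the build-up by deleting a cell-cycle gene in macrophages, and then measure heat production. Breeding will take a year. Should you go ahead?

That whole year depends on whose Ki67 you measured. Cold also expands monocyte-derived dendritic cells, and they carry F4/80 too. Single-cell evidence, admittedly from one depot and time point, puts most proliferation in dendritic cells. If your macrophages are recruited, blocking their division could leave the build-up intact.

So before breeding, give a two-hour EdU pulse on day four. Gate out eosinophils and monocytes, then separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells. Pursue that mouse only if cold raises labelling in the macrophages themselves. Otherwise, test recruitment.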